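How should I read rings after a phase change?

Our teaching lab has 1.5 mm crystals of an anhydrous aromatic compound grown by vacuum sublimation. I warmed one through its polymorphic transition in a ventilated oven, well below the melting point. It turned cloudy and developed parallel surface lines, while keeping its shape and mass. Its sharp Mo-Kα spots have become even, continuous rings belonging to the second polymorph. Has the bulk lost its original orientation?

Most people would start by calculating pole figures for the whole crystal and taking them at face value, and that is the right choice here.

The reading needs more caution when heating releases water. In millimetre-sized gypsum, water apparently collects internally, dissolves the parent and deposits randomly oriented product. That hides an oriented solid-state reaction, which shows up in grains ground to micrometre size before heating. Your compound is anhydrous, was grown without solvent and lost no mass. There is no released liquid to trap, so you have no reason to add a fine-grain experiment on that account.

Mount the intact piece and collect area-detector frames through a full rotation, for example every 5°. Index the product, state the cell setting, and calculate pole figures for several reflections. The rotation matters because one frame can miss preferred orientation. If the figures are featureless, report that the bulk product is essentially randomly oriented under your heating conditions. The surviving shape and surface lines do not outweigh the diffraction.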